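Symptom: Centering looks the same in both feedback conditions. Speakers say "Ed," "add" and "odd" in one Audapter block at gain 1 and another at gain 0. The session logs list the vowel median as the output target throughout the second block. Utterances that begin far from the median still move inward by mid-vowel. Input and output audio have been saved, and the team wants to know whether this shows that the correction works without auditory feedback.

The only evidence that the feedback stayed at the median is a log of requested targets. Live shifting has errors that are substantial beside natural variation, and gain 0 may leave something like half the deviation, even on a system that magnifies accurately. Speakers could still be correcting from that remainder.

To check, analyze both saved channels with an independent offline tracker at 5–30% and 40–60% of the vowel. Convert F1 and F2 using 1200 × log2(F / baseline median), with offline medians for each speaker, vowel and window. Take each trial's Euclidean distance, then divide each speaker's mean heard distance by their mean produced distance. The gain 1 block should give about 1. Look for mistracking and constant offsets, which can raise the gain 0 ratio.

Report the ratio alongside the behavior. If appreciable deviation survives, conclude only that this partial reduction produced no detectable change in centering. The remainder may differ between setups, and whether listeners perceive it is unsettled. The stronger claim requires heard deviation to be negligible from the early window onward.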